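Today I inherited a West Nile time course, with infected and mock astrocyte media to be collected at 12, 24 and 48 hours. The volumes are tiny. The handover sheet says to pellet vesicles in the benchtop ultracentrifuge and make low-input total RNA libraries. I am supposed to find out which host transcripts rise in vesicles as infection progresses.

Ultracentrifugation will sediment virions as well, so accumulating virus could masquerade as changing cargo. I can exploit the virions' lower heat stability. I'll put RNase A into each clarified sample, mocks too, at 1 U/mL, hold it at 56°C for an hour, and spin off aggregates at 3,000 × g for 15 minutes at 4°C before ultracentrifuging. Warming without RNase would leave noninfectious viral RNA behind. I can't assume clearance with this pelleting method or at late titres, so I'll first test my highest-titre harvest for viral RNA, plaques and intact vesicles.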